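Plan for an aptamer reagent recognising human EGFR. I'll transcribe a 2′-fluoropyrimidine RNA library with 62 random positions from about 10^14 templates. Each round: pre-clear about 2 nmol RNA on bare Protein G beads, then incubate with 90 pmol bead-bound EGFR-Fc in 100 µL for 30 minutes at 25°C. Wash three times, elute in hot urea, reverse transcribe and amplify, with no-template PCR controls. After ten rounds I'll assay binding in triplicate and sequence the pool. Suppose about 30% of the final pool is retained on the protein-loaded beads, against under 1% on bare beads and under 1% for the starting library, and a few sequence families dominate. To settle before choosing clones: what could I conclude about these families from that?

The loaded and bare beads differ by more than EGFR. The loaded ones also carry the Fc domain, the linker, any tag and the attached glycans. Your pre-clear removes RNA that binds Protein G or the matrix, but an Fc binder passes through it and is rewarded in every round, just like an EGFR binder. The final assay has the same gap, so subtracting bare-bead binding does not cancel it. An Fc-directed pool could give exactly 30% against under 1%, with a few dominant families.

This is a substantial risk, because Fc is a large folded protein present in equal molar amounts with EGFR, and modified RNA can bind it well. Protein G masks part of it, and the larger EGFR ectodomain may well win, but ten rounds can amplify a modest advantage either way. The pool could also contain both kinds. General stickiness towards protein is less likely given the low starting retention, although an unrelated protein would check that too.

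You could conclude that the pool is enriched for binders to bead-bound EGFR-Fc, probably including the dominant families, but you could not yet call any family EGFR-specific. Before choosing clones, test a representative of each against EGFR-Fc, matched Fc alone or an unrelated fusion with the same linker and tag, and Fc-free EGFR ectodomain. Keep those that bind both EGFR forms and not the control, then confirm on EGFR-positive and EGFR-negative cells at your working temperature. Since selection hasn't started, also load the pre-clearing beads with that Fc control.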